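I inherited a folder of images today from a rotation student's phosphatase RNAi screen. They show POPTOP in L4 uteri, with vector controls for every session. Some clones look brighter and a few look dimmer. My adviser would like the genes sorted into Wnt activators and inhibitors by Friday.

Where would lit-1 land if I sorted by brightness? It encodes an activator, yet its loss lifts this signal two- to threefold, apparently alongside nuclear POP-1. I would file it backward. Friday's columns must therefore read "brighter" and "dimmer."

To go further, I need uterine GFP::POP-1 images and seam counts after maternal RNAi. Extra nuclear POP-1 plus fewer than 16 cells per side would suggest an activator, even for a bright clone. Unsupported genes get no label.

Other groups' results are mixed, so I'll first check our temperature-sensitive lit-1 strain after a final-day shift.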